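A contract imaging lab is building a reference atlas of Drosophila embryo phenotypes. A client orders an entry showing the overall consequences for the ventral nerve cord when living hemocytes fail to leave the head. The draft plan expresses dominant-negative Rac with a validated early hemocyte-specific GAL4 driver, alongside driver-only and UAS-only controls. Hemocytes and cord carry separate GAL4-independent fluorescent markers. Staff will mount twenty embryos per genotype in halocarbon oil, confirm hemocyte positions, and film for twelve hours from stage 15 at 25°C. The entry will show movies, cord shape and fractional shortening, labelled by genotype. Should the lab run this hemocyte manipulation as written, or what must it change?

Your experimental embryos will differ from the controls in more than where their hemocytes sit. Cells held in the head also cannot deposit matrix along the cord or clear its dying cells locally. Those effects would be hard to separate in a study of mechanism, but your client has ordered the overall consequences, so they belong in the result. Dominant-negative Rac also suits the requirement for living cells, since it blocks migration without setting out to ablate them. It can affect other hemocyte functions, but an entry labelled by genotype states what was actually done.

Timing could matter, because hemocytes normally spread along the midline well before stage 15. A late driver would let them escape, but yours is validated and early, and staff will confirm positions. Its specificity makes direct Rac inhibition in neurons or glia unlikely, while the two controls cover driver effects and leaky expression. Because the markers are independent of GAL4, the same structures will be visible in all three groups.

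All genotypes share the oil, illumination and temperature, so I also considered whether the mounting could hide a difference by stalling every cord. Halocarbon oil is gas permeable and standard for long recordings, and a general stall would be evident as controls failing to shorten. Muscle movement will blur later frames, and healthy embryos may hatch towards the end, but substantial condensation occurs before then and the movies preserve the earlier times for comparison.

Finally, fractional shortening could conceal a cord that was already abnormal when filming began. Your entry also shows shape and the movies themselves, so that difference would remain visible. Twenty embryos per genotype is reasonable for describing a gross phenotype and its variation.

Run the hemocyte manipulation as written. I am confident that the design and controls suit the descriptive entry your client ordered.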